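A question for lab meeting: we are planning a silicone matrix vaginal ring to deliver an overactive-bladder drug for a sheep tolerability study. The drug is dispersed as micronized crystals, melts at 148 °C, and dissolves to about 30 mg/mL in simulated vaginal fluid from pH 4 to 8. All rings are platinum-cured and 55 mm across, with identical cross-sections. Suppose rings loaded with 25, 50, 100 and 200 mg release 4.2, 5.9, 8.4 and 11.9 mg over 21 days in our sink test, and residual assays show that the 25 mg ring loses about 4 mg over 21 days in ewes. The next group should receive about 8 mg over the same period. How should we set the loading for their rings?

In your sink test, each doubling of loading raises release about 1.4 times, and quadrupling it doubles release. That square-root relationship is what you would expect when dispersed crystals dissolve and drug diffuses out through a growing depleted layer of silicone. Simply doubling the load to 50 mg would therefore give only about 6 mg.

The question is whether ewes will follow the same curve, given that you have agreement at only one loading. With a poorly soluble drug, the small volume of vaginal fluid could saturate, and release would level off however much you added. Here, 8 mg over 21 days averages about 0.4 mg daily, which dissolves in roughly 13 microliters. Even the first day's expected release of about 2 mg needs only around 60 microliters. Fluid turnover and absorption should keep up, even if the drug reduces secretions somewhat, and solubility holds across the relevant pH range.

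At much lower loadings, the crystals could run out, but your lightest ring loses only about a sixth of its content. At much higher loadings, soluble particles could connect into water-filled channels and accelerate release. However, 100 mg is only a percent or two of a ring weighing several grams, and your data follow the same curve through 200 mg. Melting or inhibited curing is also an unlikely concern with an unchanged process, given how orderly that series is.

I would load the rings with 100 mg, keeping the geometry, particle size and cure the same. Scaling the sink result by the agreement already seen in ewes predicts about 8 mg released over 21 days, faster at first and slower toward the end. Run the same residual assay on the used rings, with unused rings from that batch as the reference, because you will now be measuring a loss of only eight percent. I am quite confident in this loading and would proceed without another animal pilot.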